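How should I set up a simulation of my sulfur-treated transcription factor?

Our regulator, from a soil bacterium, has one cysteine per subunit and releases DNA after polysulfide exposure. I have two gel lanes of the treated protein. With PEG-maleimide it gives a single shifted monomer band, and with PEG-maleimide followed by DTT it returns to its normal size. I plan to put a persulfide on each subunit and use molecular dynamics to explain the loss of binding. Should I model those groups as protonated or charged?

Settle which atoms are bonded before choosing charges. Your lanes support sulfur incorporation, but you could get both of them from a protein whose subunits were all covalently paired. A sulfur bridge between subunits can come apart during PEG-maleimide treatment, leaving monomers with DTT-removable PEG. You would then be simulating two free side chains where the real regulator has a tether.

Make a fresh batch and hold some back from the label. Run it beside your two existing conditions on a non-reducing SDS gel, without boiling. In the held-back sample, calculate dimer/(dimer + monomer) from the band intensities, and let that choose the model.

A value near zero supports a free persulfide or longer chain. Check its length by intact mass, where a persulfide trapped with iodoacetamide adds 89 Da and each further sulfur adds 32 Da. A value near one calls for a crosslinked model, and an intermediate value calls for both. The bridge's structure is only inferred from gels, so examine the dimer mass range before deciding how many sulfurs to build in.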